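Whenever an assay needs a second event to make the first visible, it loses the cases in which only the first occurs.

Take foamy virus. Infected cells are often counted with a reporter switched on by the viral protein Tas. But most infected cells can lack Tas activity, probably because their viral genomes are silent or defective, and so the count comes out low.

Or take Theileria, a parasite that makes white blood cells proliferate. It is convenient to screen drugs by watching those cells stop growing. Yet a compound can deplete the parasite while growth continues for days, possibly because the survivors suffice. The mechanisms differ, but each assay has a hidden second condition.

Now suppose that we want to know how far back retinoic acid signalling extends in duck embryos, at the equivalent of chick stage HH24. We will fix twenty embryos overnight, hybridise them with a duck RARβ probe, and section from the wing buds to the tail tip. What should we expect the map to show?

We are asking about a signal and observing one gene's answer to it. Retinoic acid signalling is our infection, or our parasite loss, and RARβ transcription is the second condition. Wherever that fails, we will draw the boundary too far forward.

In the late chick tailbud it does fail. RARβ is weak despite active signalling, while another target, Crabp2, shows the activity. Their response elements differ, DR5 against DR1/DR2, which may be why. For duck, then, I would suspect a strong trunk and a misleadingly pale tail, but that needs testing, and the trunk cannot test it for us. Stain siblings for both genes. Then culture duck tailbuds for 24 hours with vehicle or RAR and RXR antagonists, starting from the chick dose of 5 µM. Develop them together, and map with whichever target loses tailbud staining when signalling is blocked.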